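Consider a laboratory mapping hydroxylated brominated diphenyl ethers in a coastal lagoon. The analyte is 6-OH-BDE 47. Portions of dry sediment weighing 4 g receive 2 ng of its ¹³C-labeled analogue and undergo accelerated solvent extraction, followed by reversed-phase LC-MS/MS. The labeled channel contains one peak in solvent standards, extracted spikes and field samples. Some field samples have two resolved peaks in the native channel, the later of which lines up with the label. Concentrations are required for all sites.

Before fixing integration limits, the analyst should decide whether a neighboring peak could have come from the target. This happens with 6'-OH-BDE 100, whose native and labeled forms both change into a slightly earlier-eluting, unidentified OH-pentaBDE. Accelerated solvent extraction increases the conversion, and the two areas must be combined in each channel. The telltale sign is a second peak in the labeled trace of an extracted spike.

The lagoon analyte is a different congener, and its label emerges from extraction as one peak. The additional native signal thus has no labeled counterpart and should be treated as a separate substance, possibly another isomer in the sediment. Counting it would overstate the concentration. Conventional single-peak isotope dilution is appropriate, and it proceeds as follows.

First, identify the labeled peak in each run. It is a better retention marker than a separately injected standard because it experiences the same matrix as the analyte.

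Second, integrate the native peak at that position and verify it with the confirmation transition. Leave out the earlier neighbor.

Third, divide the native area by the labeled area to obtain R, processing calibration solutions, blanks and sediments in the same way.

Fourth, regress the calibration values of R on the native-to-labeled concentration ratio, obtaining slope a and intercept b.

Fifth, convert each sample ratio using C = [(R − b)/a] × M/W, where M is the added label in nanograms and W is the dry mass in grams. For these samples, M/W equals 0.5 ng/g.

Finally, inspect the blanks for contamination and evaluate accuracy with the native matrix spikes. Report each site's concentration together with the batch recoveries and the quantitation limit.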